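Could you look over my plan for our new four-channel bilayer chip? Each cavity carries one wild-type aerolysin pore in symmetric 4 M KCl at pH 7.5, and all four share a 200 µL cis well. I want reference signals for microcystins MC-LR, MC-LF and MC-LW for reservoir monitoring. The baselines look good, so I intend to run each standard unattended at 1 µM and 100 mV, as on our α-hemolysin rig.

Cut MC-LR and MC-LF to 50 nM and MC-LW to at most 25 nM, and run all three at 160 mV. For a final 200 µL, that means 10 µL of a 1 µM working stock in recording buffer, or 5 µL for MC-LW.

Aerolysin catches microcystins efficiently and can retain them for hundreds of milliseconds, on a chip as in a cup. Overloading changes the signal itself, giving two-level blockades that often never release. With a shared well, you could spoil all four channels at once. The higher voltage is needed because MC-LF and MC-LW leave too slowly at 100 mV.

Watch every channel before walking away. Each event should drop to one level and recover fully. If you see steps or sticking, dilute and verify the voltage, however low the count. Clean events arriving less than once a second just need more time.

Gather over 500 events per congener across at least three pores, and fit Gaussians to the percentage of open current blocked. These doses rest on limited evidence, so check them with a short dilution series on your chip.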